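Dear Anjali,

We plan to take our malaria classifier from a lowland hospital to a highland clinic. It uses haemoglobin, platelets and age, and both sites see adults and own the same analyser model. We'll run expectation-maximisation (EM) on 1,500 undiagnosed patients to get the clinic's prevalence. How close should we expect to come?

Dear colleague,

Your fit carries fixed descriptions of two groups and adjusts only their proportions. When such a description is wrong, the proportions shift to cover the discrepancy. This is probably why NMR analysis of fats, given one rigid signal shape per crystal form, reports a form that isn't there.

Your rigid shapes are the lowland scores of infected and uninfected people. Altitude raises haemoglobin, so if your model reads low haemoglobin as malaria, I suspect EM will undercount and make the clinic seem less affected than it is. Other differences could reverse that. In dengue, EM usually overshoots even between broadly similar sites, and simple averaging of predictions, though less biased overall, is also unreliable.

So get your prevalence from confirmed diagnoses at the clinic. Give consecutive eligible patients a reference test regardless of score: 100 gives roughly ±10 percentage points, and 400 gives ±5. Use that fraction as your estimate, and set EM beside it only to see whether my suspicion holds.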